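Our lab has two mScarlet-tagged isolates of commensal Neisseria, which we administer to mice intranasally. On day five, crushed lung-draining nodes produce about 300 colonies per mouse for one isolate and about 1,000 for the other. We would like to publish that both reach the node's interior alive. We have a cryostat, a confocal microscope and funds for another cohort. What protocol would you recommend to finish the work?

Either yield could arise with virtually no bacteria in the interior. Draining organisms collect on the capsule and in connected lymphatics, and some will probably remain however carefully you trim. The size of this contribution is poorly documented across organisms, so determine it for both isolates as follows.

1. Assign separate mice to culture and imaging for each isolate. Add controls given nonfluorescent bacteria, and harvest everyone on day five.

2. Plate the culture group without selection, and check that the colonies still fluoresce.

3. Remove imaging nodes with the capsule and nearby tissue undisturbed. Hold them at 4°C for 24 hours in 4% paraformaldehyde, then 24 hours in 30% sucrose. Freeze in embedding medium.

4. Cut 10 µm lengthwise sections at a range of depths. Expected sightings equal the bacterial load N times the fraction imaged f, so a tenth of the tissue should show about 30 at your lower load. The chance of finding none is exp(−N × f), and clumping increases it. Section everything if bacteria prove scarce.

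5. Stain for B220 and CD3 and add DAPI, keeping all colors separable from mScarlet.

6. Tile every chosen section in full at about 40×, including its outskirts. Judge signal against the controls. An antibacterial antibody can confirm identity, although it also labels debris.

7. Place each intact bacterium in one category: surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. This is the decisive step. Publish the four totals for each mouse and the fraction in the two zones, beside the culture data.

An isolate that grows and appears within the zones has evidence of live delivery, though you cannot tell whether any particular glowing cell was alive. One confined to the periphery has shown drainage only. Optional CD11c staining can suggest, but cannot prove, carriage by dendritic cells. Restrict your conclusions to day five, since location can change.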